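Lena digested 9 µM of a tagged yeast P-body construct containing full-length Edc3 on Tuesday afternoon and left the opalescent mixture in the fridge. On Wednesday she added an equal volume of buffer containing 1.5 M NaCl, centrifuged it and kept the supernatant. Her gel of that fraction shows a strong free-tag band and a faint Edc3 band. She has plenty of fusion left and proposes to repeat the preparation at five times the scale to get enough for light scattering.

Review: Scaling up would probably repeat the loss. Abundant free tag shows that cleavage worked, and the missing Edc3 is most likely in the pellet, which she should run on a gel if she still has it. Halving the concentration left it far above the submicromolar level at which it condenses. Salt does not break up these droplets, and glycerol would be no better.

The useful changes are to use arginine and to add it early. By Wednesday, her condensates would have needed a higher dose than in their first hour, and some material might have been beyond recovery.

She should split a small new digest within an hour of clouding among 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine, equalising protein and keeping a salt control. These doses are only starting points. After checking for droplets and spinning, she should divide each supernatant's Edc3 signal by its equal-volume unspun counterpart. The lowest dose with almost no loss belongs in all subsequent buffers. She should then check for aggregates, since dissolution does not prove native folding.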